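Magnetic-bead extraction is supposed to turn cat faeces into DNA fit for parasite testing. From my reading, PCR inhibitors can survive it and mask infections. Washing the faeces beforehand with chloroform and methanol reduces the interference.

Sheep nasal extracts can likewise inhibit a mycoplasma PCR, so badly that a tenfold dilution detects animals missed at full strength. Either way, a weak result can reflect unwanted company, and loading more sample brings more of that company.

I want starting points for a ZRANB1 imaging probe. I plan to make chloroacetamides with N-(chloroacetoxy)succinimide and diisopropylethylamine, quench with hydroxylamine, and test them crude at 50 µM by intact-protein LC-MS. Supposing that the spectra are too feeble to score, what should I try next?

Adding more crude mixture would be like adding more inhibited extract, since every reagent rises with the fragment. My chief suspect would be hydroxylamine, which can cause ZRANB1 to lose signal while some relatives are unaffected. Destabilisation is the proposed reason. I could abandon good probe candidates merely because their protein was invisible.

Since I introduce this substance myself, omission comes before washing or dilution. I will compare absolute signals with DMSO, hydroxylamine alone, and quenched and unquenched amine-free reactions, preferably before spending the library. If the quench is responsible, I will screen unquenched with reagent-only wells, reject repeated additions and confirm purified hits. Should the unquenched blank be heavily acylated, I will try less ester or purify the products.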